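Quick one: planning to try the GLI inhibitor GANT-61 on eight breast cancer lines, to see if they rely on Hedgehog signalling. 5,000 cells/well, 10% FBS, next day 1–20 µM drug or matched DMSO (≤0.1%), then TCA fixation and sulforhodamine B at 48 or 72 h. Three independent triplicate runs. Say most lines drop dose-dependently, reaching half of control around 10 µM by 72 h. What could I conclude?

Your matched DMSO wells cancel the solvent's effect, but treated wells differ from them in two ways: any GLI inhibition, and everything else GANT-61 does. That second part does not cancel. Half-inhibition near 10 µM fits the range where the drug inhibits GLI in cells, but off-target stress is also plausible there and could account for much of the drop. Similar curves across most lines would fit either explanation, and nothing in this design separates them.

Growth rate does not fully cancel either. Sulforhodamine B measures attached protein, so half of control could mean slower growth without any death, and faster-growing lines will tend to look more sensitive. A plate fixed at dosing would let you correct for this.

You could conclude that GANT-61 reduces net growth in most lines, with a 72-hour IC50 near 10 µM, but not yet that they rely on Hedgehog signalling or that the effect is cancer-specific. Check whether GLI1 and PTCH1 transcripts fall before growth does, and whether GLI1/GLI2 depletion reproduces the effect. Include a GLI-independent line, since equal sensitivity there would point to off-target toxicity. Even confirmed GLI dependence can bypass upstream Hedgehog signalling, so test Smoothened inhibition or knockdown before making that claim.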